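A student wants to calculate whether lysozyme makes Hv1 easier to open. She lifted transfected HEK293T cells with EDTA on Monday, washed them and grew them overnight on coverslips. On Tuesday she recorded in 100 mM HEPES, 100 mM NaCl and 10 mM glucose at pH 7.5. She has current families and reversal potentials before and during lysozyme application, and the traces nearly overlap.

Subtracting activation midpoints is the standard analysis, and it misleads when bath chelator has already shifted Hv1 by roughly −40 mV, hiding activation. Here the EDTA was washed away a day earlier, so subtraction is valid.

Since current is conductance times driving force, G = I/(V − Vrev). A two-state gate gives G/Gmax = 1/[1 + exp(−zF(V − V½)/RT)]. Fitting both families yields ΔV½ = V½(lysozyme) − V½(baseline). If this difference stays near zero across cells, she should report no detectable activation at that concentration.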